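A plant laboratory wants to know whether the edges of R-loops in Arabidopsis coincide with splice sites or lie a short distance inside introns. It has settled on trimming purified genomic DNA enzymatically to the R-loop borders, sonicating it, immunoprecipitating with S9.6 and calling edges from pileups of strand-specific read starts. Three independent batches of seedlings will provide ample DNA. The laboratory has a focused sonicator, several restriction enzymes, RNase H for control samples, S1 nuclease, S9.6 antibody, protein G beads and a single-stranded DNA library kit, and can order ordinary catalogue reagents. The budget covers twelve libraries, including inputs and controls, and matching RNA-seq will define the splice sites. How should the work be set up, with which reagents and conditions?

Restriction enzymes report their own sites, so the borders need a nuclease that recognizes structure. Which one will cut at the junction and leave the hybrid intact? Having S1 in the freezer does not answer that, and neither does textbook specificity. It took experimental testing to suggest that S1 tends to misplace boundaries, even in brief digests, whereas mung bean nuclease preserves them much better. Attack on the hybrid is a possible cause, but is unproven.

The laboratory should order mung bean nuclease and start with 5 U in 100 µl overnight at 37 °C. It should then extract with phenol-chloroform, sonicate to about 250 bp, immunoprecipitate with S9.6 and make single-stranded libraries. Each batch supplies an immunoprecipitate, a trimmed input and an RNase H-pretreated control, making nine. Evidence for single-base accuracy is thin, so one spare library should first confirm that read starts pile up at the known junction of a synthetic R-loop. Genomic edges can then be compared with splice sites.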